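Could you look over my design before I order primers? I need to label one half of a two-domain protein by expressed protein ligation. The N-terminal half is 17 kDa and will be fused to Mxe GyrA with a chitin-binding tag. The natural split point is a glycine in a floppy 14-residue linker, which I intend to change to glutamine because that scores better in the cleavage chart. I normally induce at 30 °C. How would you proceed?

Keep your glycine. The chart ranks ease of cleavage, but the fusion must first survive in the bacteria. With Gln, Lys or Arg, you could lose close to half to hydrolysis before harvest, whereas Gly typically loses around a tenth at most. Not every group finds this, so confirm it as follows.

1. Clone the Gly junction and one alternative, and induce unlabeled cultures for six hours at 25 °C.
2. Quantify fusion and free intein on a thiol-free gel, dividing each signal by its molecular mass. If free intein makes up much of the total, move the junction or try 18 °C. Compare intact fusion per liter, since cold reduces expression.
3. Capture on chitin without thiols. Give the beads at least 12 hours at room temperature in 200 mM MESNA, strongly buffered with HEPES at pH 7.4.
4. Check for leftover fusion on the beads, a 124 Da gain on the fragment, and a free N-terminal cysteine on its partner.
5. Ligate as near 1 mM as solubility permits, and assay function before buying isotope.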